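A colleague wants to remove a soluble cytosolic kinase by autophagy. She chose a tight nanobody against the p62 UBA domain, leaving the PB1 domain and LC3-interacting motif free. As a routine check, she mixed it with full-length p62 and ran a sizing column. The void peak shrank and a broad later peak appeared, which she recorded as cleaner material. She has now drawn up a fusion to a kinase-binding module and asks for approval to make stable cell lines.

First compare that later peak with assembly-defective p62 K7A/D69A on the same column, and check by gel that it contains full-length p62. Elution near the mutant would suggest that her nanobody dismantles oligomers, even with PB1 untouched. Confirm this by negative-stain electron microscopy. Autophagic capture needs clustered LC3-interacting motifs, and a soluble kinase cannot supply that clustering, so her degrader may fail despite tight binding. Hold the cell lines and, if disruption is confirmed, choose a binder that preserves assembly. Only one nanobody supports this concern, so test each replacement.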